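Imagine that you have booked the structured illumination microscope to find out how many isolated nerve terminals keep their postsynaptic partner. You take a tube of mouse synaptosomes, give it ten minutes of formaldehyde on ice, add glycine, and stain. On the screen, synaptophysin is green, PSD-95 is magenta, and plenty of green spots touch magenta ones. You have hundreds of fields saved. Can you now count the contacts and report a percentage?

You cannot yet, because formaldehyde glues suspended synaptosomes together, even with that gentle treatment. Two strangers can look like one synapse. Start again in PBS and use the crosslinker EGS, at 2–2.5 millimolar for ten minutes. Add glycine, which shuts EGS down permanently. Your particles are negative, so give them an hour on positively charged glass and they will stick without spinning. Remember that they also aggregate unfixed, so work promptly and pellet sparingly. Before believing any contact, mix two separately dyed portions and process them together. Particles wearing both colors warn you of aggregates.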